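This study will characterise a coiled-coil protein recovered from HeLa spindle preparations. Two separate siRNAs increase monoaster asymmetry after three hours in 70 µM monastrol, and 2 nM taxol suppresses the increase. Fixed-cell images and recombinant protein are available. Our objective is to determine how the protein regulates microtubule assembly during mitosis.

Aster scores will count as screening evidence only. Depleting an assembly promoter can yield taxol-rescued asymmetry, so neither rescue nor agreement between siRNAs will be used to classify the protein as an inhibitor.

The primary cellular outcome will be prometaphase spindle volume during rewarming after an hour on ice. Time-zero samples will show whether cold-resistant remnants could explain any difference.

The biochemical outcomes will be polymerisation and cold survival. We will follow absorbance at 340 nm against buffer and BSA, verifying filaments microscopically. Tubulin too dilute to assemble alone will test promotion, and a concentration that assembles will test inhibition. Survival after 30 minutes of chilling will be calculated as pellet/(pellet + supernatant).

We will classify the protein as a promoter if depletion slows regrowth and purified protein increases polymer formation or survival. The converse will support inhibition. Discordant results will leave direction unassigned.

Because this precaution has a narrow basis and findings elsewhere are mixed, the analyst should check asymmetry against mitotic EB3 velocities before making any statement about plus-end speed.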